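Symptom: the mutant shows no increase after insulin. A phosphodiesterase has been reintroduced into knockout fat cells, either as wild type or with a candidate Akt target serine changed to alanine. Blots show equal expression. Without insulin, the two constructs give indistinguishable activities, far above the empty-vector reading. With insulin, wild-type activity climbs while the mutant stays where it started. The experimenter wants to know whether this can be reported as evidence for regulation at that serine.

This is most likely a real loss of regulation. A flat response is misleading when the substitution has itself inactivated the enzyme, which is the reported problem with alanine at Ser-505 of phospholipase D1 and the reason glutamine is used there. In the present case, the mutant is as active as wild type without insulin. Keep the alanine construct and finish the ordinary checks.

1. Document resting function from the existing data. Calculate (M − V)/(W − V), where M, W, and V are the unstimulated mutant, wild-type, and vector activities. Matching activities well above background put this near one, so there is no reason to screen other replacements.

2. Confirm that insulin activated Akt in both cultures. Blot for activated Akt or one of its established substrates, since cells that missed the signal would also give a flat response.

3. Confirm loss of phosphorylation. Immunoprecipitate the enzyme and use a suitable phospho-specific antibody or mass spectrometry. Insulin should increase the signal on wild type, and that signal should be reduced or absent on the mutant.

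4. Compare the responses directly across independent experiments. Subtract the corresponding vector values and test whether the insulin effect differs between constructs. A significant rise in one and a nonsignificant rise in the other does not by itself establish a difference.

5. Show absolute activities together with fold changes, so that readers can see the shared baseline.

6. Add the usual supporting mutants when extending the interpretation. A catalytically inactive enzyme shows what total loss does to a downstream readout such as lipolysis. A glutamate version may imitate the phosphorylated state, although failure to do so would not overturn the result.

If Akt is activated, phosphorylation falls, and the difference is reproducible, report that the findings support insulin activation through phosphorylation of this serine.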